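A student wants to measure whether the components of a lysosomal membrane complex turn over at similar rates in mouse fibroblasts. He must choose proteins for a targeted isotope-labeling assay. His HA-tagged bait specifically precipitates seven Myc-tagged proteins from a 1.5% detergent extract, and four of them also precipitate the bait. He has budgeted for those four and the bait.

**Question 1. How might this panel distort the turnover comparison?**

It may leave out true components, including any that are replaced unusually fast. Membership does not guarantee precipitation in both directions, so the three reverse failures tell him nothing about who belongs.

**Question 2. How should he assemble the panel?**

He should resolve mild membrane extracts by native PAGE, detect both tags, and include each of the seven that reliably runs with the bait. Untagged fibroblasts must be probed too, as a cross-reacting anti-HA band can masquerade as a large assembly. Where a candidate's band is lacking, he should try successively lower detergent concentrations, since extraction can detach a single component while sparing the others. Omitting it, relocating its tag or treating it as a mere associate must wait for that result.

**Question 3. What should he verify before buying the label?**

Findings elsewhere are inconsistent, so he should establish that his complex stays assembled on the gel and that ambiguous bands depend on a known subunit, using a knockdown. Even then, a rapidly replaced protein could be a tightly bound client.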